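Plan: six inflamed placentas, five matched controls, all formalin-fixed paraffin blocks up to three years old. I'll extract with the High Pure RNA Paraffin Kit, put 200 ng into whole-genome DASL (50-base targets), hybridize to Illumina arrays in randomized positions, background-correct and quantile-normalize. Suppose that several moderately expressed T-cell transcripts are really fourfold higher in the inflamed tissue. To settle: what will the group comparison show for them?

The fluorescence in DASL comes from probes that have annealed to a short stretch of cDNA, been joined and amplified, and then hybridized to the array. Signal therefore depends on how many usable copies of that stretch survive. Formalin and storage fragment and modify RNA, which could hide a real difference if the targets fell to background. However, a target of only 50 bases fits within the fragments of roughly 100–200 bases usually recovered from such blocks. With 200 ng of input, storage of at most three years and moderate expression, wholesale loss is unlikely.

Other material could also contribute signal through nonspecific probe binding. If the T-cell transcripts were absent, their probes would sit near background, and if present but unchanged, they would read similarly in both groups. Residual background, along with amplification nonlinearity, tends to shrink a true ratio. Even background equal to the entire control signal would only turn fourfold into 2.5-fold, so it should not erase this difference. Randomized positions also make an array effect unlikely to track inflammation.

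Quantile normalization could suppress biology if inflammation shifted much of the overall expression distribution. An immune signature ordinarily involves a minority of the thousands of transcripts measured, however, and moderately expressed transcripts have room to rise in rank. Their increase should survive normalization.

The comparison should show these T-cell transcripts as clearly and concordantly higher in the inflamed placentas. The measured change may be somewhat below the true fourfold, with two- to fourfold a rough expectation, and an individual probe may miss a genome-wide significance threshold with six versus five samples. The increase will reflect real transcript abundance in the tissue, whether from more T cells or more expression per cell.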